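Gaps in collagen IV staining along rat brain vessels look like missing basement membrane. They should not be read that way: they tend to occur where astrocytes wrap most densely, possibly shutting the antibody out, even after enzyme treatment.

Nor does a flat chromatogram prove that a reactor of leaky E. coli made no peptide. The product is probably packed in vesicles that withstand acid extraction, and it appears on a detergent gel. Either blank may reflect obstruction rather than absence.

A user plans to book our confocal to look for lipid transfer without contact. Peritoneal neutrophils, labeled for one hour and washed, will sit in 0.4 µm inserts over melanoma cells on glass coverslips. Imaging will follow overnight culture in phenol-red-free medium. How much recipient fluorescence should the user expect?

Here too, detection depends on passage through a selective layer, which biases readings downward. The insert may hold back large vesicles or droplets as the astrocytes may hold back antibody. Expect possibly little or no signal, even if these cells can transfer lipid without touching. The evidence is too thin to predict the shortfall.

Please always bring matched wells given unfiltered conditioned medium, which can reveal transfer that inserts miss. Collect it after 24 hours, clear cells at 300 × g for five minutes, retain floating lipid, and never freeze it. Signal in both formats means that some carriers are small. Signal only with medium makes large ones plausible.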